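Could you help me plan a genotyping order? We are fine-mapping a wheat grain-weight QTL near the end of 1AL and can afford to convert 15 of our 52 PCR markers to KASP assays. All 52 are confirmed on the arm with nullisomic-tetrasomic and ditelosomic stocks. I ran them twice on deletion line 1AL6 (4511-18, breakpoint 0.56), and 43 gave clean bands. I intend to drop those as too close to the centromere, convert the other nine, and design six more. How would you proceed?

Keep those 43 markers for now, because some may lie in your target region. Line 1AL6 retains some markers from the distal 0.61–1.00 bin despite its nominal breakpoint. That breakpoint describes the shortened chromosome under a microscope, while PCR finds a template anywhere in the genome. Your duplicates and arm controls would look just as clean if a distal fragment survived elsewhere.

1. Obtain 1AL3 (0.61) and 1AL1 (0.17), and run all 52 markers on both alongside euploid Chinese Spring. Include an amplification control so that a failed reaction is not scored as a loss.
2. Add several known distal markers spread along the region. A single control could happen to be one that 1AL6 really lacks.
3. Arrange the scores in the order 1AL1, 1AL6, 1AL3. Anything missing from a line with a longer arm should be missing from every line with a shorter one. Repeat any exceptions. If a line breaks this order for several markers, stop using its breakpoint and look up its other recorded aberrations.
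4. Assign bins from 1AL1 and 1AL3. Bands in both mean centromere–0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00.
5. Choose your KASP candidates from all markers absent from 1AL3, whatever they did in 1AL6. Check them against linkage positions or syntenic gene order, expecting broad agreement, before designing more.

While you wait for seed, treat the nine negatives as probably distal, but do not assume that they form one contiguous block. Label the 43 positives "1AL, bin unresolved".

I cannot predict how many you will recover. The evidence on this line is limited, its error rate and the behavior of other seed lots are unknown, and translocation is only a proposed cause. Running your own 1AL6 DNA beside 1AL3 will show how your stock behaves.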